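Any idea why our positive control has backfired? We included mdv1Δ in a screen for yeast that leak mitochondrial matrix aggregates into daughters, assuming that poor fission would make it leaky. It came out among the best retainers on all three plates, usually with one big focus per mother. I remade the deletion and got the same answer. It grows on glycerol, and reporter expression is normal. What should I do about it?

Replace mdv1Δ as your positive control, but keep it as a result, because the phenotype is probably real. Poor fission with continued fusion produces an interconnected, often collapsed net in which aggregates collect, masking any leakiness from losing fission. One big focus has fewer chances to enter the bud than several small ones, and is probably less mobile, so it scores as excellent retention. Your remade deletion and expression checks make a strain error unlikely.

I'd proceed in this order:

1. Start making dnm1Δ fzo1Δ as the candidate replacement. It lacks fission and fusion but stays tubular, so aggregates should cluster more slowly and reach more buds. Delete DNM1 first to preserve mitochondrial DNA, and check shape and growth on glycerol. Another candidate is dnm1Δ mgm1Δ, which may leak more but can also have altered cristae.
2. Reanalyse your images for foci per mother and transmission per focus. If mdv1Δ resembles wild-type mothers with a single focus, number explains the result. If it still retains better, suspect size or trapping.
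3. Image it with a mitochondrial marker. A focus stuck in a net away from the neck supports trapping. Confirm that buds receive normal amounts of mitochondria, since reduced inheritance would also look like retention.
4. Measure the bud's share of total reporter fluorescence, using fixed settings. An automatic threshold set by one very bright focus can miss dim ones in the daughter.
5. Run dnm1Δ alongside it. Mdv1's paralogue Caf4 supports a little residual fission, so dnm1Δ is the cleaner comparison. I'd expect it to look similar, so don't use it or fis1Δ as the replacement control.
6. Confirm that the new control leaks in your assay, since this may depend on reporter and background. Verify transfer in a short time-lapse, since foci can also form anew in buds. Otherwise, try wild type soon after induction or a brief heat stress to increase focus number. If that fails, use hand-scored divisions to validate the scoring, and adopt your strongest independently remade leaky hit as the plate control.

You probably don't need to repeat the screen, provided wild type behaved consistently across plates, although its sensitivity is unproven until you have a working positive control. Do rescore it with focus number as a covariate, and check other strong retainers for nets. Mutants with fragmented mitochondria or many small foci could look leaky for the same reason that mdv1Δ looks tight.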